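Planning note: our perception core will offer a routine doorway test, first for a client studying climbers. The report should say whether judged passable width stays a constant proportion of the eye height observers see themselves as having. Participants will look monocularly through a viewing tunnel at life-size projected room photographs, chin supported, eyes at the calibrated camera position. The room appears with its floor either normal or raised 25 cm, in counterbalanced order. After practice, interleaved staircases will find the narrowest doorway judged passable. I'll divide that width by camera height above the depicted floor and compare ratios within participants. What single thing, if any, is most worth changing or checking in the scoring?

Let's write the ratio we want beside the ratio we compute. Both have the threshold doorway width on top, and practice, interleaved staircases and counterbalancing take reasonable care of learning, anticipation and order. Underneath, we want perceived eye height, but we have camera height above the depicted floor. When are those interchangeable?

Putting the eye at the calibrated camera position makes the perspective correct, while the tunnel, chin support and monocular viewing suppress cues to the screen. Observers could still misjudge the overall scale of the room, but a uniform rescaling multiplies doorway width and eye height alike, so it cancels in our ratio.

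What doesn't cancel is an error in where observers see their own eye level meeting the doorway. Calibration fixes the geometric horizon, whereas perceived eye level depends on both bodily cues and the visible layout, and we are deliberately changing that layout. A constant proportional error would drop out of the within-participant comparison, but a shift that accompanies the raised floor would remain.

Would it be large enough to matter? Suppose the camera height is 160 cm, falling to 135 cm with the raised floor. If apparent eye level moved up by 5 cm, the appropriate denominator would be 140 cm. Someone keeping a perfectly constant proportion would then show a ratio almost 4% higher, about a fifth of the change expected from ignoring the floor altogether. The 5 cm is only an illustration, but nothing in the plan bounds the shift, and the width thresholds cannot separate it from a real failure of proportionality.

The main risk is therefore an assumed denominator being reported as a perceived one. We should have each participant set a marker at the doorway to apparent eye level under both floor conditions, then divide each threshold by that setting's height above the corresponding depicted floor, in the same scene units.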